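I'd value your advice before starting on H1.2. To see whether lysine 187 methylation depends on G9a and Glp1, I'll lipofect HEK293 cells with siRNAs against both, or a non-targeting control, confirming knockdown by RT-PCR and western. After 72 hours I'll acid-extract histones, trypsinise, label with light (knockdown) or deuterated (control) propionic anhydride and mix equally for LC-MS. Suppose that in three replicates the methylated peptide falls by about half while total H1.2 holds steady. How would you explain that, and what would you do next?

I'd take that as good evidence that K187 methylation depends on G9a, Glp1 or both. With total H1.2 steady, a halved light-to-heavy ratio means a smaller fraction of the protein carries the mark. A partial fall makes sense, since siRNA leaves some enzyme and existing methylation has to be removed or diluted by cell division.

Could the knockdown just be lowering histone methylation generally? That would take something like a substantial shortage of S-adenosylmethionine, and I see no reason to expect one from depleting two of the enzymes that consume it. Your control shares the lipofection stress, too. H3K9me2 should fall, but that is their normal product. So I'm comfortable with dependence, and the simplest explanation is that they methylate K187 themselves.

Next I'd test that directly by incubating each purified enzyme with wild-type and K187R H1.2 and mapping the products by mass spectrometry. Then I'd do single knockdowns and rescue with siRNA-resistant active or catalytically dead enzyme, to see whose activity matters in cells, remembering that the two work as a heterodimer.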